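Assays using respiratory syncytial virus particles are often meant to detect antibodies against the original shape of a surface protein. Within days in a refrigerator, that protein can refold irreversibly, remaining present but unrecognised by those antibodies. In general, keeping a material does not guarantee keeping its working form.

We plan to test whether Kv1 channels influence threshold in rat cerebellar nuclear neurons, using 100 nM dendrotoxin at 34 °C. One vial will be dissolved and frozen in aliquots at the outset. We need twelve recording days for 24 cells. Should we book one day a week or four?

The booking determines how long a prepared reagent waits, and longer waits allow more change.

| Antibody assay | Slice experiment |
|---|---|
| Refrigerated particles | Frozen toxin |
| Original shape disappears | Potency may decline |
| Refolding is responsible | Cause is unknown |
| Antibodies seem absent | Channels seem unimportant |

Over twelve weeks, late recordings could drag the mean effect towards zero.

Book four days a week and finish in three weeks. Dendrotoxin may weaken even when properly frozen, and about four weeks is a precautionary limit based on slim evidence. A null from older stock needs a repeat with fresh toxin or a positive control, such as increased spontaneous inhibitory currents in Purkinje cells. Allow time in each recording to restore the control interspike voltage, because depolarization can conceal the expected fall of 1.5 to 4 mV.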